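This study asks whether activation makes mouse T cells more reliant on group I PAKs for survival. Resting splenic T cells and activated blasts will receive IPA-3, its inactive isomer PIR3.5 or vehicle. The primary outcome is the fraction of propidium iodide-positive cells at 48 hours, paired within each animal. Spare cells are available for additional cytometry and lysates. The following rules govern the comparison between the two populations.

Control eligibility will be decided first, separately for each population. PIR3.5 can greatly exceed IPA-3 in toxicity in particular human lines, and its behavior in these mouse cells cannot be assumed. Both compounds will therefore be compared with vehicle at 5, 10 and 20 μM, at the study's fixed density and duration.

Near-vehicle death with PIR3.5 will count as evidence against shared redox toxicity only. Substantial killing will be reported and will disqualify the control for that population. It will be neither subtracted nor interpreted as off-target action by IPA-3.

Exposure will be assessed next, because equal dosing need not produce equal concentrations in small resting cells and large blasts. Unstained aliquots will be read at one hour with 405 nm excitation and 450 nm emission. Death will be plotted against both nominal dose and (treated mean fluorescence − untreated mean fluorescence) / diameter³.

Inhibition will be verified at two hours from phospho-PAK2 Ser141 and phospho-cofilin Ser3, each relative to total protein. A finding of PAK dependence will require an independent perturbation that achieves similar inhibition and reproduces the killing.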